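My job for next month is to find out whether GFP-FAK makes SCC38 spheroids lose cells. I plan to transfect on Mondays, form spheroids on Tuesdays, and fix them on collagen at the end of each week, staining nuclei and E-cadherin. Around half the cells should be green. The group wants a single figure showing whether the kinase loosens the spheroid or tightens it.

It is tempting to let the dark half serve as my control. But with this construct in SCC38, the dark cells do most of the leaving, green cells rarely go, and mock-transfected spheroids don't shed. I would end up calling the construct adhesive when transfecting with it promotes detachment.

So every Monday needs a GFP-only transfection too, grown separately and matched for efficiency and spheroid size. I'll mark each cell as green or dark, and as interior, edge or detached. Then I'll work out detached over counted for everything together, for green cells and for dark cells. Each week yields three differences, GFP-FAK minus GFP-only. I'm subtracting because the control could be zero.

E-cadherin needs the same baseline, since it weakens in the dark cells and a bulk measurement can hide that. I'll compare junctions at matching positions with the imaging settings fixed.

The figure will lead with the overall change against GFP-only spheroids, with the green and dark breakdown beside it.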